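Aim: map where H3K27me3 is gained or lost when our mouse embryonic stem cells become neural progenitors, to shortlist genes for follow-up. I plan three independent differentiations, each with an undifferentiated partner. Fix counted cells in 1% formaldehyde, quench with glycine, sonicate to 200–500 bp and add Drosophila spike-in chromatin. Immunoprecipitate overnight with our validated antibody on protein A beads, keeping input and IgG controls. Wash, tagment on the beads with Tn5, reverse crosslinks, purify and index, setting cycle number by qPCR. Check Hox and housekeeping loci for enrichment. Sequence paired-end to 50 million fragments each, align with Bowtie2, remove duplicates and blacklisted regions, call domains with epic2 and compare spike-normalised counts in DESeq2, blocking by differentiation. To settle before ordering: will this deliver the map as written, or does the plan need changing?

What we finally count are DNA fragments that stayed on the beads and received adapters, so we need to ask whether anything besides H3K27me3 could change those counts during differentiation.

Tn5 is the obvious suspect, because it favours accessible DNA, and accessibility changes widely as stem cells become neural progenitors. Could we be mapping open chromatin by accident? Here the chromatin is sheared, selected by antibody and washed before the enzyme arrives. Tn5 may prefer certain positions within captured fragments, but that matters little across domains spanning many kilobases. If the antibody captured nothing specific, we would see an IgG-like library with no enrichment of Hox over housekeeping loci, and the planned checks would expose that.

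Compact chromatin might also shear poorly, or differently between the two states, hiding some marked regions. However, both are taken to the same fragment range, and the inputs let us see regional differences in recovery or copy number. Sticky, highly expressed regions should show up in the IgG controls.

Next, a global change in the mark could vanish under ordinary depth normalisation. Adding fly chromatin to material from counted cells before immunoprecipitation addresses this, and flies carry the same conserved modification, so the antibody should recover it. Differences in cell-cycle distribution could shift chromatin per cell somewhat, but that gives a modest overall offset, visible in the inputs' mouse-to-fly ratios, and is unlikely to create strong local changes. Leftover undifferentiated cells would mainly dilute real differences.

Finally, the analysis suits the signal. Fifty million fragments is reasonable for broad mouse domains, epic2 is built for them, and paired ends with controlled amplification make duplicate removal sensible. Blocking by differentiation matches the way the samples are produced.

I would go ahead and order as planned. The remaining risk is mostly missing subtle changes or those confined to a minority of cells, which is acceptable for a shortlist. I am fairly confident this will deliver the map you want.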